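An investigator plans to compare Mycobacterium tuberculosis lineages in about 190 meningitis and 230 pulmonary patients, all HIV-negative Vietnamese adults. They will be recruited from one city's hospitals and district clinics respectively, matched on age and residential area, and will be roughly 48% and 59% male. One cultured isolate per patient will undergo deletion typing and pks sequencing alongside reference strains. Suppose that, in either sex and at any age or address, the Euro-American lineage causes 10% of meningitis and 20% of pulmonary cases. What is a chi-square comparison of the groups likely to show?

Recruiting the groups separately raises the possibility that age, sex or residence creates a spurious association. To do that, a factor must both differ between groups and be related to lineage. Age and residence are matched, and you have specified that the lineage proportions hold at every age and address and in either sex. The 48% versus 59% male split therefore changes nothing, since any mixture of men and women still gives 10% and 20%.

The remaining question is whether the sample is large enough. You would expect about 19 Euro-American isolates among 190 meningitis patients and 46 among 230 pulmonary patients. With no association, the expected counts would be about 29 and 36, comfortably large enough for the test. Power is roughly 80% at a two-sided 5% threshold, so a miss is possible but not the likely outcome.

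Comparing Euro-American with all other lineages should give a chi-square near 8 on one degree of freedom, with p around 0.005. The odds ratio would be about 0.44, with a 95% interval of roughly 0.25 to 0.79. You will most likely find that the Euro-American lineage is significantly under-represented in meningitis relative to pulmonary disease, and demographic differences would not explain it.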